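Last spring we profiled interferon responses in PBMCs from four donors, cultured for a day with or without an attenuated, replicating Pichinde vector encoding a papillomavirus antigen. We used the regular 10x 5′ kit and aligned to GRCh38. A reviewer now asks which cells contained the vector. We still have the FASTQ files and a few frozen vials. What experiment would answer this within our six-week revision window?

Libraries like yours pick up vector RNA during ordinary oligo-dT priming, even though Pichinde RNAs have no poly(A) tails. Aligning to GRCh38 alone leaves those reads uncounted, so realign before thawing anything or designing primers.

Add the NP, GP, L, Z and antigen coding sequences to the reference as annotated genes, and rerun all samples. For each donor and cell type, report the fraction with any vector gene detected. Expect around a third of monocytes. Check untreated cultures and exposed samples' empty droplets for background, and describe the cells as RNA-positive, since productive infection remains unproven.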